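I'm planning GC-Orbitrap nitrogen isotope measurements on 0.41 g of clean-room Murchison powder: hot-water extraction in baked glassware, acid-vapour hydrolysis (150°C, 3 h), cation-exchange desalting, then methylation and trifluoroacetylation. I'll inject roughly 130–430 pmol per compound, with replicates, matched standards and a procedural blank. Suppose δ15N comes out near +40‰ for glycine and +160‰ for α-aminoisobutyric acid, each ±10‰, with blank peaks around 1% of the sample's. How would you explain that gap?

We have a gap of 120‰, uncertain by about 14‰, so let's ask what the meteorite experiences that the standards don't.

First, glycine is a common contaminant and α-aminoisobutyric acid (AIB) isn't, so contamination wouldn't cancel. But dragging glycine from +160‰ to +40‰ with terrestrial nitrogen near +5‰ requires almost 80% contamination. A 1% blank shifts either value by less than 2‰. The blank misses anything acquired before extraction, but that much is unlikely in well-curated Murchison, which has abundant glycine of its own. Near-racemic alanine in the same extract would support this.

Second, standards may not share the extract's losses during desalting or derivatization, and hindered AIB reacts less readily. However, the derivatizing groups add no nitrogen, and incomplete recovery should cause shifts of roughly a few to perhaps 20‰, far short of 120‰.

We should therefore read the gap as largely indigenous: the two amino acids drew on different nitrogen sources. Plausibly, AIB formed by Strecker chemistry from acetone and ammonia enriched in nitrogen-15 by cold presolar or outer-disk chemistry, while glycine came partly from lighter precursors, perhaps through HCN chemistry, or formed at another stage of aqueous alteration. These values, which include hydrolysis-released material, support distinct precursor histories without identifying the reactions.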